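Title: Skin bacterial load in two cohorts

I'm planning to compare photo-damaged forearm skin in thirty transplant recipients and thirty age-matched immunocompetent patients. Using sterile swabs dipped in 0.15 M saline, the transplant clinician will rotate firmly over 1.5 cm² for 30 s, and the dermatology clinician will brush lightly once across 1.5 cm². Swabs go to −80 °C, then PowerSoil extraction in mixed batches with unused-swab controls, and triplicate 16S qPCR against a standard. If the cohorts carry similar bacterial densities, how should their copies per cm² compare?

Each cohort gets its own swabbing technique, and qPCR counts only what the swab collects. Thirty seconds of firm rotation lifts far more skin scales and bacteria than one light pass, plausibly several times more as a rough estimate. Dividing by the same area won't correct this, nor will mixed extraction batches, blanks or triplicates.

The transplant cohort should therefore show higher copies per cm² even if true densities are equal, and the lightly brushed samples may approach the blanks. Because technique and cohort coincide completely, analysis cannot separate them. Use one template, pressure and duration for everyone, ideally with each clinician sampling half of each cohort.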